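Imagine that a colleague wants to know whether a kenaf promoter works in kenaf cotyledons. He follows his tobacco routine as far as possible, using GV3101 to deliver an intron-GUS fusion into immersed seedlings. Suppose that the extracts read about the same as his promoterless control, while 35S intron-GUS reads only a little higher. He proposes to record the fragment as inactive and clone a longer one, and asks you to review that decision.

A transient GUS reading reflects both how well the bacteria deliver the construct and how active the promoter is afterwards. With even 35S barely above background, this assay has little room to detect anything weaker, so recloning is premature.

Strain is worth checking first. In cotton cotyledons, GV3101 can yield as little as a tenth of the signal of LBA4404, while LBA4404 causes the most wound-marker induction. Kenaf may order the strains differently.

He should run EHA105 and LBA4404 beside GV3101, each carrying his fusion, 35S and the promoterless control, with mock-inoculated seedlings alongside. He needs at least three seedlings per group, plus spares, at one bacterial density and one harvest time. The additive to try first is 0.01% Tween 20. He should subtract each strain's own background and compare a kenaf wound-responsive transcript with mock levels by qRT-PCR.

If EHA105 brings his fusion above background, he should keep it. Failing that, he can use LBA4404 if it lifts both constructs similarly with tolerable stress, whereas a rise in his fusion alone would suggest infection-driven expression. He should hold on to the fragment and judge it once 35S gives a strong signal.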